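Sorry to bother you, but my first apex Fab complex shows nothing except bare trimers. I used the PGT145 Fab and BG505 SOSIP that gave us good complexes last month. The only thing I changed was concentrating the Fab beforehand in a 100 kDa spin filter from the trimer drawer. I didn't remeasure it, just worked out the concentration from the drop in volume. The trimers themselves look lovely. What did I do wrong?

Your Fab almost certainly went through the filter. A Fab is only about 50 kDa, so a 100 kDa membrane lets much of it pass with the buffer. The volume dropped without the concentration rising to match, and you added far less than you calculated. It's an easy slip, and your trimer is probably fine.

If you still have the flow-through, the Fab should be in there and perfectly usable. Measure the A280 of both that and the retained sample against buffer, taking about 1.4 as 1 mg/mL. Then concentrate the flow-through in a 10 kDa filter and measure again. If it's gone, use a fresh aliquot, unconcentrated if possible.

Remake the complex as you did last month. A 6 to 10-fold molar excess over trimer is plenty, which is roughly equal masses of Fab and trimer or a little more Fab. Give it about an hour at room temperature, dilute to around 0.02 mg/mL trimer and stain immediately. PGT145 binds just one Fab per trimer, so look for it at the apex in side views, as top views can appear bare.

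Should the retained Fab turn out to be as concentrated as you thought, run it on a gel and test it beside an untouched aliquot. In future, keep every flow-through until you've measured your recovery.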